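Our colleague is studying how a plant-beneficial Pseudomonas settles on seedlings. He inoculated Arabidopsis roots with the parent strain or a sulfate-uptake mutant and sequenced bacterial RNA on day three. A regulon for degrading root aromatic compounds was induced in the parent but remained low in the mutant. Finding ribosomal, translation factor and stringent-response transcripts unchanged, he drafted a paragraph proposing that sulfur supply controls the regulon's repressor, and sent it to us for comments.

The draft goes beyond the data. A mutant that has gone quiescent on the root would miss whatever the parent induces there, giving this same pattern. The unchanged transcripts offer no reassurance, since their share of the RNA can hold steady when synthesis has largely stopped. The deciding experiment is whether the mutant can still switch on an unrelated gene on day three.

Put an anhydrotetracycline-inducible fluorescent reporter into both strains and check that both respond in culture. A constitutive signal cannot answer the question, because old protein lingers.

Inoculate fresh seedlings. Pulse one set shortly after colonization and another on day three, with vehicle controls for each strain and time. Use the shortest pulse that clearly separates the parent from vehicle. The early set establishes that the inducer reaches the mutant and that its reporter works on roots.

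Identify all bacteria with a separate label and set the reporter threshold from the vehicle samples. For each biological replicate, divide positive cells by total cells. Judge the mutant against the parent at the same time, since even parental responders may be a minority. Plate matching roots for viable counts, as death also produces dark cells.

Living mutants that respond early but not late are quiescent. If they still respond late, specific regulation or a different local environment deserves investigation. If the parent fails to respond, nothing can be concluded.

Two checks follow. Delete the repressor in both backgrounds and measure a target transcript in culture and on roots. A double mutant that is derepressed in culture but still low on roots clears the repressor. Then supply a usable sulfur source and, separately, complement the transporter, looking for restored expression and growth. Rescue implicates shortage without proving a regulatory link.

This behavior is known from one species in cultured macrophages and may not apply to roots. For now, the paragraph should report only reduced expression.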